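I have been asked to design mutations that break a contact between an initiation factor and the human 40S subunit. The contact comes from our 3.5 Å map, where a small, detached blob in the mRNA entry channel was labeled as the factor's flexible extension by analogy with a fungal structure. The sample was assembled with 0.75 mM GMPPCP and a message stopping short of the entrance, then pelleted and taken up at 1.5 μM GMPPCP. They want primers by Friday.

My mutants are pointless unless that blob is protein. The channel entrance was vacant while GMPPCP was plentiful, and pelleting with a nominal 500-fold dilution need not have cleared it. Before choosing residues, I'll size the blob against an ordered nucleotide. If they match, I'll fit GMPPCP first, looking for base stacking and phosphates near basic side chains, then refine against one half-map and check the other. A convincing fit means a probable preparation artifact, and the primers wait. There is little precedent for this, so I'd also request a sample made with a different nucleotide.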